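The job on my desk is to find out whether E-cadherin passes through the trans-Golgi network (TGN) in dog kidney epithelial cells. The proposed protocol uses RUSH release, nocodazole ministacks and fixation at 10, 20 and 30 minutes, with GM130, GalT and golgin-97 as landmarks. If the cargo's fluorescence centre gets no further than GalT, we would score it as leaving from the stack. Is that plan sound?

The scoring rule worries me. In cultured human ministacks, cargo can seem to settle at the trans-Golgi before showing up in the TGN, possibly because cis and TGN pools average out early on. That late overlap is known for HeLa-M cells with TGN46, and results vary from lab to lab. With dog cells and golgin-97, it is a risk that I need to test.

Extra coverslips are cheap, so the standard chase will run to 60 minutes at 37 °C. My pilot will include cycloheximide at release and fixation at 25, 40, 60 and 90 minutes. I'll log position and the remaining ER and Golgi signal, since a late shift means little if nearly everything has gone.

Our question is the route itself, so I also need immuno-EM at 25 and 40 minutes, identifying the TGN by morphology and counting gold across more than 15 stacks.

Substantial signal beyond GalT would stop me inferring bypass. Signal remaining at GalT after the ER and cis pools clear would send me to matched immuno-EM. A faint remnant or a persistently full ER would settle nothing. I'll replace the 30-minute rule before we start.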